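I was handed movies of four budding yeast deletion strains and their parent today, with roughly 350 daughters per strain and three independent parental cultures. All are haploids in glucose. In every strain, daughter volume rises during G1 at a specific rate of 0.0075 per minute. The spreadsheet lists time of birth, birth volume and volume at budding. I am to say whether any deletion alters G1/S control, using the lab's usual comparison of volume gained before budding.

Can volume gain answer this? Log gain is ln(V_bud/V_birth) = μT, so it reflects both growth rate and time in G1. It misleads when strains grow at different rates. Daughters of a given birth size keep roughly the same G1 duration across doubling times of 86–124 minutes, so a slow strain gains less and seems to have lost an inhibitor, or has a true delay concealed.

Here, though, μ is 0.0075 per minute in all five strains, measured during G1 itself. Gain is just duration multiplied by a shared constant. I'll use the usual comparison.

First, I'll keep daughters born at least 100 minutes before filming stopped, so that I don't favor quick budders. I'll recount afterward, since I want at least 100 per strain and 300 to confirm a hit.

Next, I'll calculate each daughter's log gain. Birth size still needs matching because small newborns normally wait longer. For each mutant, I'll find where its central 80% of birth volumes overlaps the parent's and cut that interval into ten bins of equal width.

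Within each bin, I'll subtract the parent's median gain from the mutant's, then average the ten differences. I'll also run a rank-sum test per bin and combine the P values by Fisher's method, with 0.001 as my starting cutoff.

Then I'll score the parental cultures against one another in the same way. That will give me a rough idea of false positives and the smallest effect worth believing.

Reduced gain will suggest that the deleted gene restrains G1/S, and increased gain that it promotes the transition. For scale, a difference of 0.075 would equal ten minutes. Because our endpoint is budding, I'll note that any hit could affect bud emergence rather than commitment to division.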